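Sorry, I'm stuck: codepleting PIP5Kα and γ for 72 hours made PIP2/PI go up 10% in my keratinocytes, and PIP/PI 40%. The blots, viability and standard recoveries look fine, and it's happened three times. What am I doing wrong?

Probably nothing at the bench, but check your denominator. Codepletion can lower PI even in viable cells, though whether it does in keratinocytes needs testing. A 30% fall would give roughly your ratios with PIP unchanged and PIP2 down over 20%, however good the repeats and recoveries.

In your existing data, divide PI by its standard alone and compare knockdown with control within each experiment. Use protein or cell counts to distinguish fewer cells from less PI per cell. Compare confluence too, since knockdown could shift keratinocyte differentiation. An involucrin blot will help, as will matching density at harvest.

If PI fell, express each lipid against its standard and protein, cell number or an abundant phospholipid. These may be too noisy to resolve the change, in which case call it undetermined. Switch to a pan-PIP5K inhibitor dose series for 30 minutes, recheck PI and confirm with a second compound.

If PI is convincingly stable, the PIP rise fits substrate accumulating, and cells may be defending PIP2 through PIP5Kβ, residual α and γ, or slower consumption. Then measure PIP5Kβ by qPCR and add a triple knockdown, keeping total siRNA constant, harvesting at 48 and 72 hours and checking PI again. A PIP2 drop only in the triple would point to β sustaining the pool. Confirm with independent siRNAs if you haven't already.

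If PIP2 still holds, measure resynthesis. Stimulate PLC with 100 µM ATP, check that PIP2 dips, and sample at 0, 0.5, 2, 5 and 15 minutes. A deeper dip or slower recovery can reveal a defect that resting levels hide.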